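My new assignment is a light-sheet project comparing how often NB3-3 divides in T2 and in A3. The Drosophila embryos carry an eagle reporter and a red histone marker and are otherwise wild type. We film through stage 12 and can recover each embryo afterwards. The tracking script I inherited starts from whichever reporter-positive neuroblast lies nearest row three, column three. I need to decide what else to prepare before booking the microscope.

The starting cell matters more than any tracking setting. In A3, that coordinate gives me NB3-3. In T2, it gives me another Eagle-positive neuroblast, tentatively called NB3-4, with NB3-3 one place further out. The thorax has five Eagle-positive precursors per hemisegment against the abdomen's four, and a reporter shows the extra one too. Flawless tracks could therefore compare two different lineages.

I will track both thoracic neighbours and name them afterwards. That means fixing each embryo while it is still at stage 12, staining for the reporter, Msh and Engrailed, and matching the stain to the last frame. After excluding the posterior Engrailed-positive cells, I will assign the Msh-negative track to NB3-3. The Msh-positive cell just medial to it is NB3-4, and the Msh-positive one anterolateral to it is NB2-4. A spare channel can go to Ems to confirm NB3-3.

Support for the fifth cell is still limited, so I will check by eye how often my reporter reveals it, and confirm that A3 lacks it.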